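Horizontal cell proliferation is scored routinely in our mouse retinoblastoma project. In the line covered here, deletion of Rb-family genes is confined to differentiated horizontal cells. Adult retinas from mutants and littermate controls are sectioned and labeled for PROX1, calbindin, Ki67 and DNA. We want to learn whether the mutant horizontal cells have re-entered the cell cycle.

1. Keep the standard panel. Cone precursors mimic horizontal cells in RB1-deficient human tissue, but the cones in these mice retain their Rb genes, and mouse interneurons can themselves proliferate.

2. Identify horizontal cells by PROX1, calbindin and position beside the outer plexiform layer, because PROX1 alone also labels other interneurons.

3. Confirm in optical sections that Ki67 belongs to the same cell, since nuclei overlap.

4. Divide Ki67-positive horizontal cells by all horizontal cells, and compare genotypes using one value per mouse, because animals are the independent replicates.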